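To identify mature myelin-forming cells in brain slices, physiologists combine antibody markers with an electrical signature. Younger cells that have yet to make myelin pass both tests, however, so maturity is overestimated unless someone looks for the sheaths themselves. A trait can be typical of one group without being exclusive to it.

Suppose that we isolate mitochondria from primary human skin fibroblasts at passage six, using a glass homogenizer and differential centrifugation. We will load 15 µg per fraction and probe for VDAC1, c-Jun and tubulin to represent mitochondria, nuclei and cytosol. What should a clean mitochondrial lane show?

Here too, one trait assigns an identity, and anything else bearing it will be miscounted. The c-Jun band corresponds to the electrical signature, and any c-Jun belonging to mitochondria to the younger cells. The error would exaggerate contamination and condemn a good preparation.

Both c-Jun and Jun-D reside in mitochondria in the human liver cancer line HepG2. Binding to mitochondrial DNA occurs in primary fibroblasts too, so expect enriched VDAC1, faint tubulin and quite possibly c-Jun, at a strength we cannot predict.

Since that band cannot establish contamination, add the structural chromatin protein histone H3 to the panel. Confirm a strong H3 signal in the nuclear lane, then accept mitochondria in which it is absent or barely visible on long exposure, whatever c-Jun shows.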